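A hasty reader of a digital PCR result would call a bacterial insert near the replication origin duplicated if it read 1.5 copies against a gene near the terminus. Surely a slow grower has few partly copied chromosomes? But that assumes other species' replication speeds. Its own is probably slower, leaving origin regions overrepresented. However well measured, a borrowed rate describes its source.

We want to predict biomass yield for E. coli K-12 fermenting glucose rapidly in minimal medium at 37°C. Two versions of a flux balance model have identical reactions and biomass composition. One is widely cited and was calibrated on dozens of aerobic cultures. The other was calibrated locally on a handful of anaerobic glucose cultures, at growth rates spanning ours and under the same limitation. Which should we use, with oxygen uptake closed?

The first offers precision from a different class of cultures, and more data from that class cannot remove a bias in transfer. Its ATP maintenance corresponds to the borrowed replication speed. Fitted to absorb the ATP apparently left over from respiration, it may overcharge fermentation about threefold and make a good process look low in yield. Unlike the PCR, this cannot be fixed by moving a reference; the number itself must change.

Choose the second version. Total maintenance runs to about 70 mmol ATP/gDW/h in fast aerobic growth, but anaerobically sits near 20 with almost no slope against growth rate. Make sure that both slope and intercept were refitted, since shrinking the aerobic line preserves the wrong shape. The pattern has not appeared in every laboratory, so test the chosen version on acetate, ethanol and formate rates that were left out of its calibration.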